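When a count falls, how do you know which cells have gone?

Immunologists count rare innate lymphoid cells in mice using an inherited fluorescent tag. The far commoner T cells carry that tag too, and some slip past the filter meant to remove them, multiplying the apparent total. An extra marker, CD5, exposes them. Any tally based on a shared badge can end up tracking the wrong wearers.

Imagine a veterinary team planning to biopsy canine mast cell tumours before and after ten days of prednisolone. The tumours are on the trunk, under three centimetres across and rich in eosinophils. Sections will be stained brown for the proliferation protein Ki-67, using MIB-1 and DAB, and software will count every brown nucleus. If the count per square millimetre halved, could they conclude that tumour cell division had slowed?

The software, like the immunologist, takes a badge as proof of identity, so its total will move whenever other wearers come or go. The counterparts of the T cells are eosinophils and neutrophils, which don't divide here but often pick up a faint, nonspecific brown. Steroids can deplete eosinophils, so the count could drop while the tumour divides as before.

No second marker is on these slides, but depth of colour offers a partial substitute. Since counting any brown inflates even a per-area score, the team should grade nuclei by intensity and compare only strongly positive nuclei per square millimetre. They should set the limit on inflamed sections, leaving out recognisable granulocytes, and record inflammation in both biopsies. That appears to lessen the bias. Dark nuclei aren't proven to be tumour cells, however, so a firm claim needs double labelling with the mast cell marker KIT.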